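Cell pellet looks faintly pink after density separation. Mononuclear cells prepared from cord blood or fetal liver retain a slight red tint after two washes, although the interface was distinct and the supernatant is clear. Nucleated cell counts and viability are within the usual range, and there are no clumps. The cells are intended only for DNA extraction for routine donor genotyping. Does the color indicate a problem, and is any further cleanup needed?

No, a faint pink tint is normal, and you don't need further cleanup. It comes from a few residual red cells and nucleated erythroid cells, which are common in cord blood and fetal liver and often collect at the interface. Washing doesn't remove them because they pellet with everything else.

Go ahead with your usual column or magnetic bead extraction, which removes this amount of hemoglobin easily. The nucleated red cells simply contribute more of the same donor's DNA. Stay within the kit's input limit, typically about 5 million nucleated cells for a mini column. If you aren't extracting today, remove the supernatant and freeze the pellet at −20 or −80 °C.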